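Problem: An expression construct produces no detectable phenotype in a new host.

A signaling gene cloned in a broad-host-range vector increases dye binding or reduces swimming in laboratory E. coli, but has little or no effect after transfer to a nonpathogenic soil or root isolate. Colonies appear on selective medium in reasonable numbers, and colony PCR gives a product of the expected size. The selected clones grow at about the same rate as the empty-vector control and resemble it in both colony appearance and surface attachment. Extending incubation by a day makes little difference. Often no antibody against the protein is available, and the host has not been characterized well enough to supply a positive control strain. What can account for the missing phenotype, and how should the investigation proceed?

The likeliest cause is poor expression, because promoters and ribosome binding sites that work in E. coli often perform badly elsewhere. Colony PCR shows only that the amplified region is present, and a rearranged plasmid can pass it and still confer resistance. First restreak a few clones, confirm that they are the isolate rather than surviving donor, and sequence the whole recovered plasmid. Returning it to E. coli should reproduce the original phenotype. If the plasmid is altered and was electroporated, introduce the original by triparental mating, provided it is mobilizable, and check several new clones. Electroporation can rearrange pBBR1 plasmids carrying the cyclase gene rup4959 in P. putida, though this may not apply to other constructs or hosts.

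With an intact plasmid, the quickest informative test is a western blot using a small epitope tag such as FLAG, after checking that the tagged protein still works in E. coli. Run both hosts side by side. If protein is missing, RT-qPCR with a control lacking reverse transcriptase separates the causes. Little transcript calls for another promoter, such as tac, XylS/Pm or a host housekeeping promoter. Transcript without protein calls for a better ribosome binding site, a look at codon usage or a lower growth temperature.

If protein is present, it may be inactive, or the assays may miss its effect. Assuming it is a diguanylate cyclase, make a positive control by expressing a constitutively active enzyme, such as PleD* or WspR19, from the same vector. Compare this with the test construct, a catalytically dead version and empty vector, using three independent clones each, and measure c-di-GMP by LC-MS/MS. A fluorescent reporter is cheaper but needs validating in the isolate.

If only the control raises c-di-GMP, the test protein probably lacks an activating signal or partner, or is outpaced by host phosphodiesterases. Try stronger expression or removal of its regulatory domain. If c-di-GMP rises without a phenotype, the host may lack a polysaccharide that binds the dye, or may not make it under those conditions. Test minimal and rich media at about 20 and 28°C, use both Congo red and calcofluor, and measure attachment early as well as late. Confirm that the parent swims in 0.3% agar before relying on motility.

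Should the isolate remain unresponsive, characterize the gene in P. putida KT2440 and use c-di-GMP itself as the readout in the isolate.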